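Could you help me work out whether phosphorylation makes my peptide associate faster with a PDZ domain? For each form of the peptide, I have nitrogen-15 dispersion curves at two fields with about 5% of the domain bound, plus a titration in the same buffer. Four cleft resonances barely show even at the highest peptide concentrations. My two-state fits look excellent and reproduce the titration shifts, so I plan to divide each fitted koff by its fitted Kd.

Secure the bound populations before you divide. Your four weak resonances suggest interconverting bound conformations, which raise the bound R2. If your software assumes equal R2 values, it lowers pB instead, leaving the shifts correct. Kd can be inflated around tenfold, dragging kon down with it.

First, check that residual free-bound exchange cannot explain the weak peaks. Get each Kd from fast-exchanging titration peaks or lineshapes. With total site and peptide concentrations P and L, set S = P + L + Kd and fix pB = [S − √(S² − 4PL)]/(2P).

Refit both fields with the Bloch-McConnell equations, floating separate free and bound R2 values per residue and field, one kex per peptide, and one |Δω| per residue. Calculate koff = (1 − pB)kex and kon = koff/Kd, repeating across your Kd and concentration uncertainties.

Report off-rates from both models, and claim faster association only if both support it. Evidence for this bias is narrow, so gauge yours by comparing the original fitted Kd values with the titrations.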